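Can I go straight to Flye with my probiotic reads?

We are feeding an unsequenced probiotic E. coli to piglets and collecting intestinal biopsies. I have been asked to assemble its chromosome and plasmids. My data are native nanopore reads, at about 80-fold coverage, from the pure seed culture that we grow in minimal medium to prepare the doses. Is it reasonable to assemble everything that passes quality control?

Assemble all the reads that pass, then polish and check plasmid circles by mapping the reads back.

The answer would change for DNA extracted from your biopsies. Pig repeats can escape alignment to the pig genome and turn up as spurious plasmids or knots in the graph, so you would also want to select reads carrying Dam adenine methylation. Your seed culture has never been inside a pig and contributes no such repeats. That extra filter would merely sacrifice good reads, especially from short plasmids with few Dam sites.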